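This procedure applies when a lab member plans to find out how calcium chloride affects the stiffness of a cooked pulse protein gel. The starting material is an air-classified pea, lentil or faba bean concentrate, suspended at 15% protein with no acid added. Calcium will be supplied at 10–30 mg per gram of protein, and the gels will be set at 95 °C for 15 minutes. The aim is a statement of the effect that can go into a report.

Most people would first compress the gels and rank their stiffness by peak force. In these systems that ranking misleads, because calcium brings hardness down while the small-strain storage modulus, G′, shows no clear change. Use the following steps instead.

1. **Divide a single batch into replicate portions, with and without calcium.** A shared batch keeps differences in preparation from being mistaken for an effect of the salt.

2. **Heat, cool and store all portions alike.** Both instruments must see gels with the same history.

3. **Measure G′ within the linear strain range at one frequency, such as 1 rad/s.** This is the essential step, because it measures the stiffness of a barely deformed gel directly. Locate the range with a strain sweep, since readings beyond it depend on the strain applied.

4. **Measure hardness with fixed sample dimensions, speed and compression depth.** This tells you how firm the gel is at large deformation, where voids concentrate stress.

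5. **Cut a cross-section of each gel and photograph it.** Neither number shows you the voids. Do this even for spun samples, as heat-set faba gels still contain bubbles after the suspension has had one minute at 1000× g and been skimmed.

6. **Read the three records together.** A fall in hardness with steady or higher G′ means that hardness is not following small-strain stiffness.

7. **Describe voids without assigning a cause.** The softening may come from trapped air, or from coarse aggregates forming a brittle network. These observations cannot distinguish the two, so do not discard soft samples as artifacts.

8. **Name each property in the report.** Readers may otherwise take "weaker" to cover both. When only the compression result drops, write "calcium lowered hardness, with no clear change in G′", and include the photographs.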